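How much do you know about a cell line from its name? HepG2, a workhorse of liver research, makes almost no RNA for NSD1, an enzyme found in most cells. Someone who tries to deplete it there may see little change and decide that it is dispensable. The general hazard is that a stock's reputation substitutes for an inspection of the function that matters.

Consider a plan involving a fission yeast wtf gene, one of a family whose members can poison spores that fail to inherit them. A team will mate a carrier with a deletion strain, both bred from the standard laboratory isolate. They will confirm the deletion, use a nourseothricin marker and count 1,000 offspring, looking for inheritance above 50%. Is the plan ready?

Here too, a respectable origin is being accepted as evidence about everything left unchecked, so a quirk of the stock would pass for a fact about the gene. The yeast strains stand where HepG2 stood, and even inheritance would be the deceptive negative. The difference is that the cells lack something, while the yeast may have gained an antidote. Confirming that the target is expressed would therefore not help.

During an ordinary cross, a process called gene conversion can paste part of the killer gene into a relative, which then protects spores. Nobody knows how often this happens, but it can weaken the inheritance bias or erase it. The team should first rank the relatives by protein similarity, favouring those that make only an antidote, and sequence the closest from end to end in both strains to be mated. If either carries a suspected suppressor, they should choose another verified stock or delete that gene from both parents.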